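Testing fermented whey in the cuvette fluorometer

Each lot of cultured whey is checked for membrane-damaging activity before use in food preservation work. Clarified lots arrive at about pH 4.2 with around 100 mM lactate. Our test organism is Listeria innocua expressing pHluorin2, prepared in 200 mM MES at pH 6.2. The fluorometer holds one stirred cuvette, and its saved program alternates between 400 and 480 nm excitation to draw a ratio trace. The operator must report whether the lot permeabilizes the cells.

1. Titrate a portion of whey to pH 6.2 with NaOH before it touches the cells. This step matters most. Acidic, lactate-rich samples can suppress fluorescence and remove both excitation peaks even when diluted by half with our buffer. A falling trace may then be a false alarm, and a steady one may hide damage. Acid and lactate together can also kill the cells.
2. Prepare unfermented sterile whey, 10 µg/mL nisin, and whey from producing and non-producing cultures, all at pH 6.2. The first two set the scale, and the others separate specific activity from the general effects of fermentation.
3. Add 440 nm excitation to the program, keep emission at 520 nm, and save the individual intensities. A ratio trace alone hides the shape of the spectrum.
4. Mix sample and cells 1:1 and read at 30 minutes. Stagger the cuvettes so that exposure times match.
5. Verify that F400 − 2 × F440 + F480 is positive for every cuvette, including those that look unaffected. This shows that a dip remains between the peaks. Otherwise, void the reading, measure the pH and start again.
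6. Run a full excitation scan on faint or marginal samples and overlay the controls. Cells that are simply permeabilized at pH 6.2 still show two peaks.
7. For accepted readings, take R = F400/F480 and report 100 × (R − Rnisin)/(Rsterile − Rnisin) as percent intact. Provisionally mark lots at or below 50% as active.
8. Dilute the mixture with an equal volume of rich broth and follow absorbance at 600 nm for four hours beside untreated and antibiotic controls. This reveals inhibition without membrane damage.
9. Confirm active lots with a fresh portion set exactly to pH 6.2, since leftover acidity may mimic activity. A negative covers only the organism, dose and culture conditions used.
10. When setting up, scan cells with both raw and adjusted control whey. Evidence for the loss of peaks is limited and its mechanism is unknown, so its extent in whey needs checking directly.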